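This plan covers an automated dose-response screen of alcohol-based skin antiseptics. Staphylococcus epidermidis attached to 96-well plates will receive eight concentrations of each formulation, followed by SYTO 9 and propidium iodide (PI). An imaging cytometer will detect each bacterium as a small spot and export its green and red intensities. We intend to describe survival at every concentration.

Interpretation. The cytometer cannot tell a cell's edge from its interior. SYTO 9 binds at the edge and stays there despite PI, so a damaged cell that seems to have lost its nucleic acids still registers as a green, PI-negative spot. Replicate wells will share this error. We will plot green fractions as upper bounds on survival among imaged cells, and red fractions as lower bounds on damage.

Validation. The rim evidence is qualitative, comes largely from one S. aureus strain, and is inconsistent across laboratories. We will test it by structured illumination of matched samples for each treatment, alongside untreated and killed controls. In separate channels, we will count PI-negative green interiors (I), red interiors with or without green edges (R), and PI-negative hollow green rings (H).

Calculation. The intact fraction will be I/(I+R+H). No single correction will be applied across doses, because the hollow share may change. Survival claims will require colony counts.

Exception. If red shells commonly surround green interiors, suggesting extracellular nucleic acids, we will withdraw both bounds.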